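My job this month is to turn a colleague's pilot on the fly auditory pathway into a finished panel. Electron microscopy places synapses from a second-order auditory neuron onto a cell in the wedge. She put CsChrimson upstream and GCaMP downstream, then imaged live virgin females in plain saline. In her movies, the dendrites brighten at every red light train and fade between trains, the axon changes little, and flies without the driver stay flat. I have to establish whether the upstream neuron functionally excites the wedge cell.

I'll keep her drug-free protocol and collect enough animals to quantify it. The case that calls for more is an anatomical contact that gives no detectable response, because inhibition in an intact brain can cover up a real input. Then I would add picrotoxin and CGP54626 before drawing a conclusion. Here the dendrites follow every train in plain saline, so there is no missing response to uncover. The quiet axon doesn't change that, since a dendritic response need not show up clearly at the output.

This is my order of work.

1. I'll prepare about 10-20 retinal-fed virgin females and a similar group lacking the CsChrimson driver. Males and mated females stay out of these groups because their wiring or responsiveness may differ.
2. I'll image the dendrites at the contact site in carbogenated saline, giving the axon its own region and its own analysis.
3. Each fly will receive four trains lasting 5 s, separated by 20 s, with 10 ms red pulses at 40 Hz. Controls get exactly the same light, and I'll check that responses line up with its onset.
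4. I'll convert traces using ΔF/F = (F − F0)/F0. My baseline, F0, is the average between 10 s and 0.2 s before each train.
5. I'll integrate from the start of the train to 1 s past its end, relative to the last second before it, and average the four trials into one value per fly.
6. I'll compare experimental and control animals by Mann-Whitney tests, applying Holm correction across the dendritic and axonal comparisons.

If the full dataset agrees with the pilot, the legend can say that upstream activation raises dendritic calcium in the wedge cell. I'll report the axon as I find it. Whether transmission is direct is a separate question that these recordings won't settle, and the panel doesn't need that claim.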